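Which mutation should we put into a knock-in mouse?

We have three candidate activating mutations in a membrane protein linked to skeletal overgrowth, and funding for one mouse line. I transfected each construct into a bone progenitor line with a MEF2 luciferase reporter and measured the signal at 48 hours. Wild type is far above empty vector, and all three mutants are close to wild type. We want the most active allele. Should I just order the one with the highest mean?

Reporter responses have a ceiling, and overexpressed proteins of quite different strength can all reach it within a day. Your highest mean could therefore be noise, while an allele three times as active as wild type goes unnoticed.

Before ordering, rerun the assay with lysis about 9 hours after the transfection mix goes on. Use 100 ng of effector and 100 ng of reporter per well of a 24-well plate. A membrane protein that signals indirectly can already give a usable signal by then. If you can spare the cells, add a 24-hour series, doubling effector from about 6 ng until the signal levels off. Fix the reporter amount and balance total DNA with empty vector.

For each time and dose separately, divide each signal by the empty-vector signal, then divide mutant induction by wild-type induction. Rank the alleles only where they clearly exceed background, still climb with dose or time, and show equal abundance on an immunoblot.

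The support for 9 hours is narrow, so go later if signals are faint and earlier if they have already flattened.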